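What gets lost when I wait for an endpoint? I've been reading about silenced yeast DNA, which strongly resists transcription by an introduced polymerase two hours after the enzyme is induced. Under continuous induction it looks barely protected, possibly because the enzyme exploits brief openings over generations.

T cell receptors show a similar pattern. A sensitive one raises the activation marker CD69 sooner, but the marker plateaus, and by morning a weaker receptor can draw level. In both cases, an early contrast wears away before anyone looks.

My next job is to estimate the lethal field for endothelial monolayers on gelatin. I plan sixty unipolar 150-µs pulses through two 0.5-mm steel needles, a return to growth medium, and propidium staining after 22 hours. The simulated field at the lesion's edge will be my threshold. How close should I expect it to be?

I too would be triggering a change and leaving it most of a day to fade. My contrast is between killed and spared territory. It wouldn't leak or saturate, but it could close: carcinoma lesions can shrink overnight, probably as dead cells detach and survivors spread. Endothelial cells readily fill scratches, so I suspect the edge would move towards the needle, where the field is stronger, and my threshold would come out high.

Neither reading predicts the electrical difficulty. Lethal pulses of this length can sheathe a narrow cathode in gas, with local field errors of unknown size and direction.

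Results differ among labs, and my cells aren't carcinoma cells, so I need to check both points. I'll try a 1.2-mm cathode with a 0.5-mm anode, centres 2.2 mm apart, look for bubbles at my highest voltage, and measure on the anode side. I'll stain separate wells at 2, 4, 8 and 24 hours, and work at 2–4 hours unless slow death makes a later lesion larger.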